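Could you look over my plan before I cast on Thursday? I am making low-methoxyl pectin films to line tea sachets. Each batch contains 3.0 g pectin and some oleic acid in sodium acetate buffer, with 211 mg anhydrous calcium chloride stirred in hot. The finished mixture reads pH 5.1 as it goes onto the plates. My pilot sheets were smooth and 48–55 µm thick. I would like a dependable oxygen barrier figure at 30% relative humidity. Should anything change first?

Calcium chloride is the standard crosslinker, and its drawback is that it can acidify unbuffered pectin to around pH 3.5. Half the carboxyl groups are then protonated, which probably limits calcium bridging and lets more oxygen through. Equimolar calcium propionate or acetate can help in that case, although laboratories disagree about the benefit and you would need a chloride control to confirm it.

Your mixture, however, is buffered and reads 5.1 with the calcium already in it. Its ionized fraction is roughly 1/(1 + 10^(3.5 − 5.1)), or 98%, so there is no acidification to correct. Keep the chloride.

Make at least three independent batches as you planned, noting each final pH. Dry them identically, discard any sheets with pinholes, and condition the rest at 30% relative humidity. Measure thickness at several points on each specimen, then measure oxygen permeance at that humidity and a fixed temperature. Multiply each permeance by its specimen's mean thickness to obtain permeability, and report both quantities with their spread across batches.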